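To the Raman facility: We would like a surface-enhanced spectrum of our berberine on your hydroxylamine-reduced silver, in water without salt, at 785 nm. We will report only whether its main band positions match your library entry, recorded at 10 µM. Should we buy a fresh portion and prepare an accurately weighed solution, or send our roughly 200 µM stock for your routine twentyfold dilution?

Your sample will be assembling its own amplifier, and when one ingredient drives an assembly, a generous dose can give a poorer product than a modest one. That happens with berberine, which aggregates this silver. Its signal is greatest near 1 µM, where the extinction band near 700 nm is strongest, and several times lower at 10–100 µM. Neither surface coverage calculations nor visible aggregation would reveal the loss.

For that to mislead you, however, your conclusion would have to depend on intensity. You are comparing positions, and at about 10 µM the bands remain measurable, under the same conditions as our reference. Accurate weighing would add nothing. Send the stock you have, and we'll mix one volume with nineteen of colloid and record the spectrum straight away.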